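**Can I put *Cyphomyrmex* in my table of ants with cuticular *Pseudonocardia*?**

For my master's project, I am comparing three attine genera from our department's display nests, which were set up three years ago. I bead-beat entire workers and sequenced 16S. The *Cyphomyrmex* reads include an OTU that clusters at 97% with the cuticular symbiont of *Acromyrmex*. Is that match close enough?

**Best answer:** Write "unknown" for now. That cluster also contains gut-dwelling *Pseudonocardia*, and your extraction pooled the inside with the outside. Even a true surface population could have arrived during three years on display. *Acromyrmex* preserves its own strains indoors, but other attines can take on new ones.

Get workers of different ages from several wild nests, preserved on the spot. Sequence their propleural plates apart from their guts, including blanks. Consistently positive plates earn a "present". Adequately replicated negatives earn an "absent" for that population and body site, whatever the display ants carry.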